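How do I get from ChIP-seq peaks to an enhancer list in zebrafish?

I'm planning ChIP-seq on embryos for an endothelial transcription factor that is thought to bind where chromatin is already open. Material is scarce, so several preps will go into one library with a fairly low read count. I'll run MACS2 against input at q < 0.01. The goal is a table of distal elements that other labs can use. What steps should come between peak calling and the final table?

A table made straight from the significant peaks could be padded with sites that nobody can reproduce. This happens with ETS1 in Jurkat cells when pooled ChIPs are sequenced shallowly. About a quarter of the peaks at an FDR under 1% lie outside a primary T cell DNase map, and these largely fail ChIP-qPCR, while the rest mostly pass. Nearly all the outside peaks are distal, so the enhancer list takes the damage. They are probably false calls for the most part, though a higher score cutoff might deal with them just as well. For your factor in fish, check before you filter.

1. Find the closest accessibility map you can for your stage and cell type. A whole-embryo map may miss sites open only in endothelium.
2. Take each peak's best window, roughly 250 bp, and label it inside if it directly overlaps an accessible region. Label the others outside.
3. Compare scores for distal inside and distal outside peaks. Delete nothing yet.
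4. Select about ten distal outside peaks spread over their score range, and match each to a distal inside peak of similar score. This step matters most, since strong promoter peaks beating weak distal ones would say nothing about the map's value.
5. Perform two fresh ChIPs, and run qPCR on these sites and two negative control regions.
6. Normalize each site to input. With efficient primers, percent input is 100 × f × 2^(input Ct − ChIP Ct), where f is the amount of input chromatin relative to that used in the ChIP. A site passes if its mean is at least twice the mean of the negatives.

Keep any peak that repeats in independent ChIPs and vanishes on depletion of the factor, whatever the map says. For the rest, follow the qPCR. Where passing depends on score in both groups, or both mostly fail, use a stricter cutoff. Where outside peaks frequently pass regardless of score, get another map or make overlap an annotation column. Where only inside peaks pass, publish the overlapping set.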